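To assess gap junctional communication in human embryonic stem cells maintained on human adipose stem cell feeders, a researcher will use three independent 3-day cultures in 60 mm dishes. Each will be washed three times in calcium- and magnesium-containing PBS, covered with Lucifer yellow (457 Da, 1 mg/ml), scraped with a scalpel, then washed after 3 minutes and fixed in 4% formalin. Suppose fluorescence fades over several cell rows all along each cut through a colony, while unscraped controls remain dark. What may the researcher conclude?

Lucifer yellow cannot cross intact membranes, but at 457 Da it passes through many gap junction channels. Cells wounded by the scalpel take it up, so the question is how it reaches the rows behind them.

Cytoplasmic bridges left after division, or fusions caused by wounding, could pass dye without gap junctions. However, these would label scattered pairs or small clusters. To produce your pattern, open bridges would have to link most cells in chains several cells deep along every cut, which is implausible. A continuous gradient within three minutes fits diffusion through gap junctions much better.

Direct uptake through hemichannels or leaky membranes is another possibility. Washing with calcium and magnesium favours closed hemichannels and preserves cell contacts, and the dark unscraped controls show that background uptake and autofluorescence are negligible. Scraping may injure some cells beyond the edge, but that tends to give irregular bright patches, unlike the consistent fading you describe.

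You may conclude that the stem cells within these colonies are functionally coupled by gap junctions under these culture conditions. A large fluorescent dextran to mark wounded cells, or a blocker such as carbenoxolone, would add confirmation, but the reading is sound as it stands. The result does not identify the connexin responsible or establish coupling between stem cells and feeders.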